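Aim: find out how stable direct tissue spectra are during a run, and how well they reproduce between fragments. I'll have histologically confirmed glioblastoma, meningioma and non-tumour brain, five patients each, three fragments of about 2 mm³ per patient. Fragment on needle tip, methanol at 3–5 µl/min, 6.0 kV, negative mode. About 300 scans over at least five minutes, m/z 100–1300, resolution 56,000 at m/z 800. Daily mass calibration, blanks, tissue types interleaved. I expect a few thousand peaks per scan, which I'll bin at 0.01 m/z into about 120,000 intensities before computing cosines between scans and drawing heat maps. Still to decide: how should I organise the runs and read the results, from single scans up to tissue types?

Methanol continuously extracts the fragment, so spectra will be dominated by fatty acids and phospholipids, and will change as the spray settles and the tissue depletes. Cosine ignores overall intensity and compares spectral shape, weighted towards the strongest peaks.

Would skipping Pearson's mean subtraction inflate similarity? With about 3,000 of 120,000 bins occupied, the mean accounts for at most roughly 2.5% of a vector's squared length, and much less when a few peaks dominate. The measures will differ by a few hundredths at most, and negligibly for similar spectra. Keep cosine.

Runs: spread the 45 fragments across days, with tissue types interleaved and each patient's fragments on different days. Use a fresh needle and a blank for each, and keep fragment position and flow consistent.

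Scans: plot each run's scan-by-scan cosine map beside its total ion current. A uniformly high block means stability, isolated stripes suggest spray dropouts, and fading away from the diagonal indicates drift. Apply one rule for excluding start-up and failed scans, and record the fraction lost.

Fragments: average the normalised scans from each stable window. Compare the three fragments per patient, using within-run similarity as the benchmark.

Tissues: order the fragment heat map by diagnosis and patient. Expect similarity to fall from within runs to between fragments, patients and tissue types, with glioblastoma probably the most variable. Judge tissue separation against between-patient scatter, with n = 5 per type.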